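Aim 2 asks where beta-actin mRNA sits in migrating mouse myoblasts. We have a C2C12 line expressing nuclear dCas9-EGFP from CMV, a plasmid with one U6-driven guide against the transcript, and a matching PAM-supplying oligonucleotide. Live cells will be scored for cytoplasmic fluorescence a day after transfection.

Before collecting data, we will rebuild the plasmid with six complete guide cassettes, each containing its own U6 promoter, spacer, scaffold and terminator. One cassette may load so little of the CMV-driven dCas9 that even beta-actin stays invisible. If feasible, we will also reduce dCas9 with a Tet-On promoter, because surplus protein adds background. Support for this design comes mainly from human U2OS cells, so we will compare one, three and six copies in myoblasts. The background-subtracted cytoplasmic-to-nuclear ratio should climb with copy number and exceed that of copy-matched non-targeting controls.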